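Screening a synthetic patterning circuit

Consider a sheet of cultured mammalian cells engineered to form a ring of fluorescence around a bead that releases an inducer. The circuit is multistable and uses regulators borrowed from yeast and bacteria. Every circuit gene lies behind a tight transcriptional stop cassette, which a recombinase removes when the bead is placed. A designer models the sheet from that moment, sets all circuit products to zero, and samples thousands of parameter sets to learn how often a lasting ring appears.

A score obtained by hastily equilibrating the regulators first would describe cells that never existed, and could overstate the circuit's reliability. Solving for a background steady state in each parameter set is appropriate when regulators are expressed before the simulation begins, as ci and ptc are in fly segmentation. Zeroing those creates false transients that derail workable sets.

In this sheet, however, the stop cassettes keep every circuit gene silent until time zero. The race between activators and repressors is real, and the design must survive it. The designer should therefore run the screen from zero as planned.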